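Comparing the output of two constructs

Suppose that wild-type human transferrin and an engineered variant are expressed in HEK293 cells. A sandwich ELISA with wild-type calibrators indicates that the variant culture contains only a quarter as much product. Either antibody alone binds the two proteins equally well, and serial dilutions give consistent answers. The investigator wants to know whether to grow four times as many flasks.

Such readings arise from two successive binding events, so they reflect both quantity and how well captured protein is detected. Capture may distort a distant epitope in one variant. Although that explanation is unproven, a fourfold error can coexist with equal affinities and consistent dilutions.

Before adding flasks, purify both transferrins from the same cell system and determine their concentrations by A280. Run both as standards on one plate in conditioned medium lacking transferrin, and read each culture from its own protein's curve. Scale up only to cover any deficit that persists.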